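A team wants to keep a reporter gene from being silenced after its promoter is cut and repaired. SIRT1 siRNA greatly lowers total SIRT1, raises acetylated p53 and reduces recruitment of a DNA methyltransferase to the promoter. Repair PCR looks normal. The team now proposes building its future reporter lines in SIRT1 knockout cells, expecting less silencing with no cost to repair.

Question 1. Do these observations predict normal repair in a knockout?

They do not. Both blots reflect the whole cell, and the remaining SIRT1 could still accumulate at one promoter. A knockout would remove that supply. Reduced methyltransferase recruitment does not settle the matter, because repair might need less SIRT1 than recruitment does.

Question 2. What should the team measure before committing?

It should follow SIRT1 and H4K16ac by ChIP next to the cut, before induction, when induction ends and repeatedly through late repair. Identically transfected non-targeting cells with comparable cutting provide the reference. Each signal is expressed as percent input minus IgG, and H4K16ac is normalized to total histone. Residual occupancy is knockdown SIRT1 divided by control SIRT1, calculated whenever the control clearly exceeds background.

Question 3. How should the findings guide the proposal?

Occupancy near background with persistently elevated acetylation would support repair being independent of SIRT1 at this locus. No universal cutoff is established, so both readings must agree. Weaker or later recruitment with falling acetylation leaves the requirement open. The team should then test repair and repeat the local measurements in a pilot knockout before rebuilding its lines.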